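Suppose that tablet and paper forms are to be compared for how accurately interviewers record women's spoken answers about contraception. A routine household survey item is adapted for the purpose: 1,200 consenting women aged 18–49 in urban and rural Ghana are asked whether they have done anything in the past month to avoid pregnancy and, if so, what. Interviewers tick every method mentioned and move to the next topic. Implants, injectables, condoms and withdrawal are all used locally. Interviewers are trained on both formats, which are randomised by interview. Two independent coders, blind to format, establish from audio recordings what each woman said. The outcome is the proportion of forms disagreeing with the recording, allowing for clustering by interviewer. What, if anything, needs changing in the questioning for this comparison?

The outcome is disagreement between the form and the recording, so I need to ask whether anything in the questioning could distort that comparison.

My first concern is that women may not think of withdrawal, or an implant fitted two years ago, as something they have done in the past month. With no method-by-method prompts, some use will probably go unmentioned, though findings are mixed on how much extra modern use such prompts uncover. That would matter for estimating contraceptive prevalence. Here, though, the reference is what the woman said. If she uses withdrawal but never mentions it, a form without withdrawal is correct. The same holds if embarrassment keeps her from mentioning condoms.

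Could unprompted answers leave too little to record? Fewer mentions mean fewer opportunities to miss or mis-tick a method, and simple "no" answers should rarely be misrecorded. With about 600 interviews per format, disagreement near 5% would give a margin of roughly 2.5 percentage points on the difference, before allowing for interviewers. Small differences could be missed, but adding prompts to generate more answers would change the task. Ticking a prompted yes or no is different from capturing a spontaneous answer, which is what this routine item demands.

Could format influence what women say? A tablet might seem more or less private, but each form is judged against its own recording, and any resulting change in difficulty is part of using that format. Randomising by interview guards against one format getting the more careful interviewers or the more complicated respondents.

That leaves vague answers or local names for methods, which could make the reference uncertain. Two independent coders hear the words the interviewer heard, and their blinding means I have no reason to expect their interpretations to favour either format.

None of these concerns undermines the comparison of recording accuracy. I would keep the questioning as it is and go ahead.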